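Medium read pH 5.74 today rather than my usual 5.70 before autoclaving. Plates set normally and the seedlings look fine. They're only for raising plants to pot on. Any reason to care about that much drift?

No, a difference of 0.04 is within ordinary meter and calibration variation, and autoclaving usually shifts the pH by more than that. Anything from about 5.6 to 5.9 is fine for raising seedlings, so use the plates and pot on as usual. There is no need to adjust it if you get the same reading next time.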